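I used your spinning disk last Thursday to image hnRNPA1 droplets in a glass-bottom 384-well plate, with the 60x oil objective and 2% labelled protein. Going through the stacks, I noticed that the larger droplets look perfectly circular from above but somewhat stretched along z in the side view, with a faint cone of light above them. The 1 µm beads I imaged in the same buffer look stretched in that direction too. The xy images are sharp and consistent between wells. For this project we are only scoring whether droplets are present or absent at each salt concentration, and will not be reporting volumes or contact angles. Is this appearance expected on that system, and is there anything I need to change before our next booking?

Yes, that appearance is expected, and you don't need to change anything for scoring presence or absence. Your beads are the right control: they are spherical, so their stretching shows that the effect comes from the optics.

Resolution is always about three times poorer along z than in xy. Focusing an oil objective into aqueous buffer adds to that, because the refractive index mismatch exaggerates axial distances and blurs the image increasingly with depth. The faint cone is out-of-focus light, some of which passes through neighbouring pinholes in the disk, and it is most obvious around large, bright objects. The droplets also bend light a little, as they have a higher refractive index than the buffer. None of this undermines your sharp xy images, so Thursday's data are fine to use.

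For the next booking, keep the same objective, plate and labelling. You can save time by taking a single plane or a short stack just above the glass, where the droplets settle and the image is best. Use the same exposure and laser power, a few fields per well, and a consistent delay after mixing, since small droplets near the salt boundary take longer to arrive at the bottom. In wells that look empty, confirm that you are focused at the glass before scoring them as negative.

If you ever do need shapes or volumes, a water immersion objective and a bead calibration would be the place to start.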